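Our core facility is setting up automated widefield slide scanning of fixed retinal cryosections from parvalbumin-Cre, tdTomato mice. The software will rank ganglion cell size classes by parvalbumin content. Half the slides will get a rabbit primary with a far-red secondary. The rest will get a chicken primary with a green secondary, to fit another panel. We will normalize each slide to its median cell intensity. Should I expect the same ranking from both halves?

The detail that matters is that your two halves use different staining setups while your readout is relative brightness. Expect them to identify the same ganglion cell populations, but don't count on the same order. In this reporter retina, large cells can be dim with rabbit staining and bright with chicken staining. Dividing by a slide's median rescales all its cells equally, so it cannot repair a changed order. Nor could you blame the primary alone, since the secondary, dye and channel change too.

Before scanning the series, put both antibodies on one reporter-free section, with green and far-red detection. Stain the adjacent section with the colors traded. Choose exposures that don't clip, and segment on an independent cell marker. Then have the software compute background-corrected ratios between size classes for both channels in the same cells.

If a mismatch follows color, check the detection path. If it follows antibody, try dilution series and each antibody alone. Rank by content only if the ratios agree. Otherwise, keep the halves separate and report each as labeling intensity for its named setup.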